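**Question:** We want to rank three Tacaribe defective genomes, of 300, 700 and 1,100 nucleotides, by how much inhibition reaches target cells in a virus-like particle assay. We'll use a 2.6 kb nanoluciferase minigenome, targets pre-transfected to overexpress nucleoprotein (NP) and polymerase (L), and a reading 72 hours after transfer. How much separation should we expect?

**Best answer:** The usual concern is that longer defective genomes fail to inhibit a very short minigenome, but yours is 2.6 kb.

I'd look instead at how generously the last stage is supplied. Once an ingredient is abundant enough to push a response to its limit, quite different samples read alike. Immunologists meet this when a drug lowers a cell's antigen-display molecules, yet T cells respond normally to added peptide, probably because there's so much of it.

Your abundant ingredients are NP and L, which probably spare the genomes from competing. Expect bright wells bunched near the control, with all three constructs looking feeble and little basis for ranking them. In this system, supplemented targets largely hide interference even when less minigenome has been packaged.

Rank them in untransfected targets, relying on nanoluciferase for sensitivity. First check that the control is clearly brighter than background from producers without L, and that it dims as you dilute the supernatant. Then divide each construct's signal by that of the control without a defective genome. If you keep supplemented wells alongside, normalise them separately, and take your ranking from the untransfected set.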